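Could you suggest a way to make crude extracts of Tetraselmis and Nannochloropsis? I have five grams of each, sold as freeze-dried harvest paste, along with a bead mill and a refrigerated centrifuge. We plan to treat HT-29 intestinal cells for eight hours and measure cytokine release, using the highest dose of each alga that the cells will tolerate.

Start with the fact that your doses will be weights of a purchased powder, known only by its label. Production decides what else is in such a jar, and the assay responds to all of it. Powders sold as the seaweed polysaccharide fucoidan, for example, can consist largely of other carbohydrates, whose properties then get reported as fucoidan's.

Your algae may be exactly as named, but the liquid in that paste dried onto them. Mill the powder directly and its residues dissolve into the extract, beyond the reach of spinning or filtering. You could then be forced down to doses too low to affect cytokines.

Washable material, possibly growth-medium salts, can account for much of the toxicity of these powders, so remove it while the algae are whole. Suspend each gently at 10% w/v in isotonic culture medium, pellet at the lowest speed that works, and repeat, saving both washes. Restore the starting volume, mill at 4°C and confirm breakage under the microscope. Clear at 200 × g for 10 minutes and store aliquots at −70°C. Titrate washed and unwashed extracts for the full eight hours, and test the saved washes too, washing again if the last is toxic. Dose at about half the washed extract's limit.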